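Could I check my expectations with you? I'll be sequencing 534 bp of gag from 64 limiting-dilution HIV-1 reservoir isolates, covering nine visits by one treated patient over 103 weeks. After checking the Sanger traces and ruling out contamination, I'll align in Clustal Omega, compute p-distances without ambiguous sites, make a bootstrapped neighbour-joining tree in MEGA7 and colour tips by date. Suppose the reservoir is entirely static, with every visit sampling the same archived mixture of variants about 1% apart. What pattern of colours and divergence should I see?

I start with how much information there is. A 1% difference over 534 bp is about five substitutions between a typical pair, and 64 isolates over nine visits gives about seven per visit. If every visit draws from the same mixture, the date carries no information about which variant is drawn.

Could neighbour joining impose a temporal pattern anyway? It sees only distances, and at this divergence multiple substitutions at a site are rare, so p-distances are adequate. Identical sequences and tied distances can be resolved arbitrarily, and if the input is sorted by date, same-coloured tips might sit together. But those groupings would have zero or negligible branch lengths and no real character support. To mimic evolution, the method would have to place later isolates consistently farther from the root, and it has no way to do that when the distances are unrelated to date. Nor is there a temporal signal here for it to hide, so I would expect maximum likelihood to tell the same story.

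I also wonder about the small samples. With seven isolates per visit, a rare variant will sometimes appear at only one date, and a common one may turn up three or four times together. That can produce small patches of one colour, but it is very unlikely to produce orderly replacement across nine visits.

So I expect the colours to be intermingled throughout the tree, with early and late isolates sharing clusters and probably some identical sequences recurring at widely separated visits. Branches should be short and most bootstrap values low, although distinct archived lineages may be well supported. Mean distances within and between visits should both be about 1%, leaving net divergence near zero. Root-to-tip distance, and distance from the first visit's consensus, should scatter around a flat line over the 103 weeks, with no ladder from early to late colours.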